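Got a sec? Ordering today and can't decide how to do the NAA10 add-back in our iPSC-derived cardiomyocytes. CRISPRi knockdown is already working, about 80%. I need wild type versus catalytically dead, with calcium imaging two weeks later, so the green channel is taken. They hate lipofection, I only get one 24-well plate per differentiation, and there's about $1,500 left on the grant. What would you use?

I'd use lentivirus, which transduces cardiomyocytes well and easily lasts two weeks.

1. Order wild type, mutant and empty vector in one backbone, such as EF1a driving NAA10-IRES-mCherry. Some CRISPRi lines already carry mCherry or BFP, so check yours and pick a free color. Leave NAA10 untagged, or put a small tag at the C terminus.

2. For the inactive version, I'd use the published R82A/Y122F mutant. Confirm that it expresses comparably and pulls down NAA15, since an unstable mutant tells you nothing about catalysis.

3. Skip recoding unless your guide overlaps the ORF. CRISPRi acts near the endogenous transcription start site, so cDNA is normally resistant.

4. Budget roughly $400 to $600 for cloning and $600 to $900 for three small core facility preps, but get quotes first. The ORF is only about 700 bp, so cloning gene fragments and packaging in-house is much cheaper.

5. Pilot MOIs of 1, 3 and 10 on spare cardiomyocytes in 96-well format. Transduce overnight once they resume beating after replating, without polybrene, which can be toxic. Choose the lowest dose that labels most cells, since excess NAA10 outstrips its partner NAA15.

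6. Run six wells each of control guide plus empty vector, knockdown plus empty, knockdown plus wild type and knockdown plus mutant. Image four and blot two, repeating over three differentiations, which are your real replicates.

Use Fluo-4 or Cal-520, pace at 1 Hz if the cells will follow, and compare cells with similar reporter brightness. Freeze the virus in single-use aliquots so one batch covers everything.

Endogenous NAA15 may well be enough, so I wouldn't buy a fourth virus today. If wild type expresses but doesn't rescue, blot for soluble NAA10 and NAA15, and try co-expressing NAA15, with an NAA15-only control, before calling the phenotype off-target. The mutant comparison only means something once wild type rescues.

AAV6 is a good alternative if lentivirus proves toxic, though three custom preps may exceed your budget. Stable iPSC lines with a safe-harbor insertion are better for a long project but take a couple of months. Modified mRNA fades too quickly for this readout.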